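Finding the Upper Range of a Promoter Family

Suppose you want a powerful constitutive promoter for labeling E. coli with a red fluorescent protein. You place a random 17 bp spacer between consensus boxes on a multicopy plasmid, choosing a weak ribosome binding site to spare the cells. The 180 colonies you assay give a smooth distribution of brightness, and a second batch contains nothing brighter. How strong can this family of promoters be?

These colonies cannot tell you. Near-optimal libraries may lose most variants before colonies form, and weak translation need not protect them. Further picking only resamples survivors.

Build two controls, one with 15 bp spacers and one carrying the random region without promoter boxes. Match DNA amounts and competent cells, replicate the assemblies, and divide library yield by each control's yield. Sequence several dozen clones from each. A deficit beyond replicate variation suggests selection, and motifs enriched over the promoterless control may actually dampen transcription. If selection appears, report your brightest clone as a lower bound on the maximum.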